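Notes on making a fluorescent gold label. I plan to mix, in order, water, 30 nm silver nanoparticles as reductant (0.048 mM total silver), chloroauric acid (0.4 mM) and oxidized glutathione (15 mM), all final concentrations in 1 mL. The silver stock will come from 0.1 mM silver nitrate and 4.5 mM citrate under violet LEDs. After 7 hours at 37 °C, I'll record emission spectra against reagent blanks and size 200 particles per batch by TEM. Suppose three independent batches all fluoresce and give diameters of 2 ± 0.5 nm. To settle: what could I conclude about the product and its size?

Silver metal gives up one electron per atom, so 0.048 mM silver can reduce about 0.016 mM Au(III) to metal. The gold supplied is roughly 25 times what is needed to oxidize all the silver. Oxidized glutathione can also reduce Au(III) toward Au(I) and supply sulfur ligands that keep particles small.

Could the 2 nm objects just be shrunken silver particles? Going from 30 nm to 2 nm removes about 99.97% of the volume. Particles of varying starting size would all have to stop just short of disappearing, in three separate batches, despite meeting excess oxidant before the glutathione goes in. The numbers are also against it. The starting particles, at roughly 800,000 atoms each, amount to about 0.06 nM, and each could leave about one remnant. The gold they can reduce is enough for roughly 60 nM of 250-atom clusters, a thousand times as many. Remnants are therefore not a credible explanation for the population I would be measuring.

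Emission absent from the reagent blanks would show that the reaction creates a fluorescent product, as expected for small gold clusters with sulfur ligands. Sizing 600 particles across three batches is ample to describe their cores, although TEM does not show the ligand shell or elemental purity.

I could conclude that the preparation reproducibly gives a fluorescent product containing newly formed, gold-based nanoclusters with core diameters of 2 ± 0.5 nm.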